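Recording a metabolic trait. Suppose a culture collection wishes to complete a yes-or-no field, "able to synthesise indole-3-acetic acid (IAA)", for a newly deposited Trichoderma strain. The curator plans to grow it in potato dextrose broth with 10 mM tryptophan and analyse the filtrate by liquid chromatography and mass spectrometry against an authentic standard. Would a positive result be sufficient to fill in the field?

It would. A rich-broth positive misleads when it is used to explain root growth on dilute plant medium, in which some Trichoderma producers yield no detectable IAA. This field asks only about capacity, so one permissive medium is enough.

Incubate replicate cultures beside uninoculated broth containing tryptophan. Extract the filtrates at pH 3 with ethyl acetate in darkness, and match retention time and fragment ions to the standard. If the cultures contain IAA clearly above the uninoculated control, enter "yes" and record the growth conditions.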